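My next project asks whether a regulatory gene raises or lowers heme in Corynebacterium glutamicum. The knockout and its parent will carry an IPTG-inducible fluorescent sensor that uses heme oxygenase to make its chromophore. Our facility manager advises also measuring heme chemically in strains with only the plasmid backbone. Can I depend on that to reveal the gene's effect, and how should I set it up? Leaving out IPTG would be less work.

Most people would first leave out IPTG, check that the parent grows normally, and confirm the fluorescence chemically. All three checks can pass while the conclusion is backwards. Pseudomonas aeruginosa lacking the PhuUV heme transporter has less heme than wild type when both carry an oxygenase sensor, induced or not, and more when neither does. Promoter leak keeps the enzyme present in uninduced cells.

I can't predict whether your organism and promoter will do the same. You can depend on the backbone comparison in either case, because those cells have no sensor to alter their heme.

1. Transform parent and knockout separately with the empty backbone and with the sensor plasmid.
2. For each genotype, set up backbone cultures, sensor cultures without IPTG and sensor cultures with IPTG. About four biological replicates of each makes 24 cultures.
3. Keep the medium, any heme supplement and the harvest time the same. Record biomass and wash the pellets.
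4. Split each sample in oxalic acid, heating one portion and leaving the other unheated. Read porphyrin fluorescence, subtract the unheated blank, convert to heme with standards treated alike, and divide by biomass.
5. If you want a second measurement, use the pyridine hemochrome assay. The two assays can rank strains in opposite orders, and if yours do, hold off on claiming a direction.
6. Divide knockout heme by parent heme within each of the three conditions, with a confidence interval for each ratio.
7. Compare both sensor ratios with the backbone ratio. Their agreement with each other is no substitute for this step.

If all three agree, carry on using the sensor for this knockout in this medium, and repeat the comparison for any new mutant. If the sensor clearly shifts or flips the ratio, describe your regulator's effect from the backbone cultures.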